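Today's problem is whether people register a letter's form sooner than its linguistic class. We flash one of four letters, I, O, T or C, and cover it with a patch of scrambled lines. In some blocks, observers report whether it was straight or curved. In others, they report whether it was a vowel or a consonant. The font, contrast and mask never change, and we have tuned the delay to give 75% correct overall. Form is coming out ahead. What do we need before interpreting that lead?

First measure how detectable each letter is, and make the four alike. Run a present/absent pilot with half the trials blank, and compute d′ = z(hit rate) − z(false-alarm rate) for every observer, letter and delay. Look at the middle delays, where differences can show. Adjust each letter's contrast or stroke width, retest, and carry those settings into both tasks.

Why wasn't our 75% enough? Imagine that the scrambled lines swallow I and T but spare O and C. An observer who sees nothing can say "straight" and usually be right. That trick is useless for vowels and consonants, because each class contains one hidden letter.

If straight letters are seen with probability a, curved ones with probability b, and "straight" is guessed on a proportion c of unseen trials, the bonus is (c − 0.5)(b − a)/2. A visibility gap of 0.3 can therefore buy about seven percentage points without any faster processing.

This remedy has had little direct testing, so keep a detection block in your main experiment and inspect errors letter by letter.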